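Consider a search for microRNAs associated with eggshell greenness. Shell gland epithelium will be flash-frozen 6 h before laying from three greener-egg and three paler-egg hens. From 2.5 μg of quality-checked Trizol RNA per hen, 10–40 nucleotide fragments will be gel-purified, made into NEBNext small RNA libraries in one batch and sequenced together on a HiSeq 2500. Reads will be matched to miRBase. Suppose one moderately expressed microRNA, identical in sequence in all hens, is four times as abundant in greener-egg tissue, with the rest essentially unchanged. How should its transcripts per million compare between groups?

If I imagine getting the wrong fold change despite good RNA and clean sequencing metrics, I look first at adapter ligation. Small RNA ligases favour some sequences and structures, sometimes by tenfold or more, and RNA quality checks cannot see that. However, I am comparing the same sequence across hens, prepared in one batch. If it is recovered at a tenth of the average efficiency, that factor applies to both groups and cancels. To erase the difference, recovery would have to be four times worse specifically in the greener-egg samples. I see no reason for that with identical sequences, matched tissue and ample input. Variation in gel cutting should also matter little, because a microRNA of about 22 nucleotides sits well inside the 10 to 40 nucleotide window.

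Next I consider the denominator, since transcripts per million measures a share of the total. If this microRNA made up a large fraction of the reads, its rise would inflate the total and compress its own fold change. Taking a rough value of 1,000 per million for moderate expression, quadrupling it adds just 0.3% to the total, giving a ratio of about 3.99. Even starting at 1% of microRNA reads, it would give about 3.9. It would have to start at a third of all reads for the ratio to fall to two. With the other microRNAs unchanged, this concern does not hold up, and a few million mapped reads should supply thousands of counts for the comparison.

I therefore expect its transcripts per million to be about four times as high in the greener-egg hens, roughly 4,000 versus 1,000 in my example, or a log2 fold change near 2, with ordinary scatter between hens. The other microRNAs should stay essentially level. Ligation bias may distort its rank among different microRNAs, but the comparison between groups should hold.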